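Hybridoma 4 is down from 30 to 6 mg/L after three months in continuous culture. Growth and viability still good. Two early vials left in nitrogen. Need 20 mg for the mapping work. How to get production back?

Thaw one early vial and reclone it. A falling titer with good growth after three months usually means nonproducing cells are taking over, and feeding will not reverse that. Keep the second vial in reserve, freeze some of the current culture, and start saving its supernatant.

Recover the early cells in medium with 20% serum and freeze five to ten vials as soon as they are growing well. Then seed old and early cells at 2 × 10^5 per mL in the same medium and assay both after four days, alongside an old supernatant if you have one. If only the early cells give about 30 mg/L, it is drift. If both are low, check the assay standard and any change in serum or medium lot. Test for mycoplasma too, since it can cut output without obvious effects on growth, and keep the cultures apart until you know.

For recloning, plate two or three 96-well plates at 0.5 cells per well with cloning supplement or feeders. Screen single colonies by antigen ELISA at 10 to 14 days, compare the best at matched cell density, and bank the top two or three. In future, restart from the bank every six to eight weeks.

You need not wait for clones to make the 20 mg. If the early cells produce well, expand straight to 1 to 1.5 L, which allows for purification losses, and harvest when viability falls to about 50%. Purify on protein G, or protein A if the isotype suits. Use ultra-low IgG serum so that bovine IgG does not contaminate your mapping antibody. Allow three to four weeks from thaw.

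If the early cells recover poorly, reclone the current culture, screening more plates to find the remaining producers. About 5 L at today's titer would also cover you, provided you grow it promptly. It is worth sending a pellet for variable region sequencing now, so you can always make the antibody recombinantly.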